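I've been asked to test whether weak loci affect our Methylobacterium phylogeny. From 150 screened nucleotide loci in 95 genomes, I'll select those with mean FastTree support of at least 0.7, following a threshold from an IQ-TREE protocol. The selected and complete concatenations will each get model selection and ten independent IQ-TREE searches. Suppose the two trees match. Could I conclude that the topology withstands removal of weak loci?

A search stuck on a poor local optimum is the familiar objection, and ten independent starts deal reasonably with that. But my comparison depends on a treatment defined by a number from another scoring system. If the new system awards high marks more readily, the treatment shrinks, and I end up comparing something with a near copy of itself.

That is a real prospect within a bacterial genus. FastTree's SH-like values exceed IQ-TREE's SH-aLRT values by a wide margin, probably because its fixed model exaggerates support. At 0.7 I might discard only ten or so loci, where IQ-TREE could discard about half. Matching trees would then say very little, since most weak loci would be in both matrices.

I can't draw the conclusion from an IQ-TREE cutoff applied to FastTree scores. I'll build the gene trees with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, take the mean of all internal supports without dropping zeros, divide by 100, and select at 0.7. Before comparing topologies I'll count what was removed. Only if that is a substantial share will I describe agreement as stability under filtering, and I'll state the program, model, cutoff and retained fraction with it.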